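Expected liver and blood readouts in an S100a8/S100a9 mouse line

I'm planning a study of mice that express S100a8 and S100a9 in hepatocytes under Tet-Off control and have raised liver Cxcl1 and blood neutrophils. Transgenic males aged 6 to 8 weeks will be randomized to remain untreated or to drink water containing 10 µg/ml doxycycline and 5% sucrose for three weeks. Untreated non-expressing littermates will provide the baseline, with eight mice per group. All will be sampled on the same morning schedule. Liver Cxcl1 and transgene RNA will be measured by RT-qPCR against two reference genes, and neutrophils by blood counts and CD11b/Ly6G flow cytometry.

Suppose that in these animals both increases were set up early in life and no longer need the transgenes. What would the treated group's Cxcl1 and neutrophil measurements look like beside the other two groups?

In a Tet-Off line, doxycycline should silence the transgenes, and three weeks is ample for their products to clear and for circulating neutrophils to turn over many times. Any increase that persists would therefore reflect continuing production.

Doxycycline can itself dampen inflammation or alter gut bacteria, which might lower Cxcl1 and neutrophils and mimic transgene dependence. However, a mouse drinking roughly 4 to 8 ml daily at 10 µg/ml receives only about 2 to 3 mg/kg, well below the tens of mg/kg generally used for anti-inflammatory effects in mice. Some change in gut flora is possible, but it is unlikely to erase an established increase in both readouts. Sucrose is also given only to the treated group and could alter liver metabolism, although three weeks at 5% should affect these measurements modestly at most. Giving the other groups sucrose would remove that difference.

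Under the stated supposition, treated mice should have liver Cxcl1, neutrophil counts and CD11b/Ly6G-positive proportions close to those of untreated transgenics, with both groups above the non-expressing littermates. Transgene RNA should fall sharply in the treated group, confirming that the increases persisted despite a working switch.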